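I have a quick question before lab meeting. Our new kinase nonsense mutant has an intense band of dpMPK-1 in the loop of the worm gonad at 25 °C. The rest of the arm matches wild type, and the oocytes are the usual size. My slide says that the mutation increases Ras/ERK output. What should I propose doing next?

Change the slide to say "extra dpMPK-1 in the loop," because output could actually be lower. Animals lacking rskn-1 share your pattern but behave genetically as though signaling were reduced. The small oocytes caused by Ras are tied to premature activity in early pachytene, and loop activity alone is insufficient.

Propose making doubles with activated let-60 and weak mpk-1, then comparing their oocytes with those of the singles at 20 and 25 °C. Suppressing let-60 while enhancing mpk-1 means your mutation lowers this output. Claim an increase if you find the reverse.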